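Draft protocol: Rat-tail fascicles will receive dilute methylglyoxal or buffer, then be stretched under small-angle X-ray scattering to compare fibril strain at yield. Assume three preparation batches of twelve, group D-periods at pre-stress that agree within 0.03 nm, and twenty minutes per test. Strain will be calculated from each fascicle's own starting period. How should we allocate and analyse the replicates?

Comments: The reference is read after treatment, and a reference that moves can counterfeit an effect. In protein sensors, subtracting a control electrode whose voltage creeps upward exaggerates a falling signal. Strong methylglyoxal can likewise inflate strain by shortening the starting period by 1–2 nm. But that requires a shift comparable to the roughly 2.4 nm of native extension to yield. Yours is about 1% of that at most, so ordinary strain is adequate.

1. Assign six fascicles per batch to each group.
2. Calculate (D − D₀)/D₀ at a consistently defined yield point.
3. Compare strains with batch as a factor.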